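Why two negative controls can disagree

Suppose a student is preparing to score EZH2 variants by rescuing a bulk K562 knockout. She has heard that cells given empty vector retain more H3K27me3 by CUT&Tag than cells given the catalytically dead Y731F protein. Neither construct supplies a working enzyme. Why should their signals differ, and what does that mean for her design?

Measure both baselines, and do not wait for a mechanism before choosing between them. The gap occurs in bulk K562 cells at day 14, but its cause is unsettled.

One possibility is compensation by the paralog EZH1, whose protein level rises after EZH2 knockout and is lower when either active or inactive EZH2 is restored. Another is that the edited population retains some working EZH2, which the dead protein suppresses by competing for partners or chromatin. The second requires no paralog, so enzymes without one need both controls too.

To distinguish them, deplete EZH1 in both baseline arms and confirm its loss. Closure of the gap points to EZH1. Persistence points to residual EZH2 or another effect of the dead protein.

Under either explanation, the dead rescue is a useful matched control for variants that express and assemble normally, whereas subtracting the higher empty-vector signal can erase weak activity. When the baselines match, either serves. When empty vector is higher, calculate percent activity from normalized signals as 100 × (variant − dead)/(wild type − dead), and report empty vector on that scale.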